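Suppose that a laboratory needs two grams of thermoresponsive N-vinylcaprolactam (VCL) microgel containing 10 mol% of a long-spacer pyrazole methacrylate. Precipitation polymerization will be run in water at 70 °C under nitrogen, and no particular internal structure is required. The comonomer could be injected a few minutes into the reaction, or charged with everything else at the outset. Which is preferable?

Pairing a fast monomer with a slow one raises the question of whether both will reach the product, since the first chains formed may shut out the slower partner. Short-spacer pyrazole methacrylamides do this to VCL, and at 15 mol% can give uniform particles with no thermal response. The effect probably depends on hydrophobic groups lying close to the backbone.

This comonomer, however, is a long-spacer pyrazole methacrylate, a type that matches its feed at 5–15 mol%. Late injection would add an operation with no enrichment to correct. Unless the spacer carries a hydroxyl group, in which case batch particles can aggregate irreversibly on warming and late injection is the better choice, the ordinary batch method is preferable: combine VCL, comonomer and crosslinker at the intended ratio, initiate, and dialyze the product as usual.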